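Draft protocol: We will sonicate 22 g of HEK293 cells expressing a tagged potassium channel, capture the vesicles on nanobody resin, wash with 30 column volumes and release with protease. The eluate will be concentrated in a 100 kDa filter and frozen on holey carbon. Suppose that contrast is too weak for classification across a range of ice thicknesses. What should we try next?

Comments: Nothing between release and freezing lets you collect the large objects apart from their smaller companions. Material too small to recognise can still cloud an image, and a filter enriches everything above its cutoff. Here, leftover proteins, protease and fragments probably obscure the channel, so you could abandon a workable target.

Even well-washed vesicles can image poorly. Try size exclusion, which can greatly improve contrast and distribution although the vesicles simply emerge in the void.

1. Concentrate the eluate to 0.5 ml and spin at 10,000g for 2 minutes.
2. Run it at 4 °C on a Superose 6 Increase 10/300 in elution buffer.
3. Pool the void, typically at 8.5–9 ml, concentrate to about 30 µl and freeze immediately.
4. Compare with pre-column eluate at matched vesicle concentration and ice thickness.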